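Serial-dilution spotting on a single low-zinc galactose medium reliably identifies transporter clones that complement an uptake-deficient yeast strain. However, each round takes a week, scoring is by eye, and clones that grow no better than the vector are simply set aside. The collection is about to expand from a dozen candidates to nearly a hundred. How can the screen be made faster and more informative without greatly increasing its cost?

Move the primary screen to 96-well liquid growth, and score inhibition as well as rescue. Clones that grow worse than vector may be active transporters in internal membranes, and the current screen discards them.

1. Transform in plate format and keep three transformants per clone as glycerol stocks, so repeats skip transformation.
2. Pregrow in selective raffinose medium, then dilute to OD600 0.05 in low-zinc galactose, zinc-replete galactose and glucose. These reveal rescue, toxicity and expression-independent defects, respectively. A hundred clones need about a dozen plates.
3. Put vector, a known complementing transporter and blanks on every plate, having first chosen the zinc level that best separates the controls.
4. Incubate at 30°C in a humid box, resuspending and reading two or three times daily for 48 to 72 hours. Score area under the curve relative to vector.
5. Classify clones as rescuing, neutral or inhibitory, and confirm hits by spotting. Check expression before calling neutral clones inactive.
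6. Spot inhibitory clones on galactose with and without the cell-permeable chelator TPEN at 20 µM, or less if vector struggles. An ER/Golgi ZIP may release too much zinc into the cytosol, even in this strain. If the clone itself grows better with TPEN, that is consistent with zinc transport, while no response leaves it unresolved. Also retest with weaker induction, then check localization and a transport-site mutant for the best ones.

Without a plate reader, pin the array onto the same three media and measure photographs with free software such as ImageJ or gitter. That takes a day or two longer but costs very little.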